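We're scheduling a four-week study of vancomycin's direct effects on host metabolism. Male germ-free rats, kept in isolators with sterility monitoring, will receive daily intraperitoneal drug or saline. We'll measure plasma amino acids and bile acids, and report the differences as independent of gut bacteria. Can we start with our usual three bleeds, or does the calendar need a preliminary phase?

At first glance, your design seems to use a dosing route as though it switched off one mechanism. If that mechanism keeps operating, its effects are booked as background and its importance is underestimated. In ordinary rats this is a real danger: repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid much like oral treatment, possibly because drug passes into the gut with bile.

For that to mislead you, though, there must be intestinal bacteria for the drug to act on, and germ-free rats have none. Even if vancomycin reaches their intestines, the differences from saline must arise in the host.

You need no preliminary phase. Bleed on days 7, 14 and 28, with consistent fasting and time of day, and compare drug with saline as planned.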